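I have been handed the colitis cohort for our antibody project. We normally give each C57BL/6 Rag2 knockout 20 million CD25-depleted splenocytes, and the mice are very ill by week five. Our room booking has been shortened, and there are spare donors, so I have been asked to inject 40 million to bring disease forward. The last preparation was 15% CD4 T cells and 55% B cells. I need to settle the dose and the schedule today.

Regulatory T cells are rebuilt after transfer, so the outcome depends on absolute cell numbers as well as starting proportions. I should multiply viable cells by each fraction. Forty million gives 6 million conventional CD4 cells and 22 million B cells, plus the CD25−Foxp3+ cells our depletion misses.

That combination can prevent colitis. About 6 million conventional cells, 10 million B cells and residual Foxp3+ cells at 1% of CD4 cells are enough to restore regulation, partly through conversion of conventional cells. I could end up with healthy controls and nothing to treat.

I will keep 20 million, which supplies about 3 million CD4 cells, and stain the new preparation for CD4, CD25, Foxp3 and CD19. If we really need more T cells, I will remove the B cells or purify CD4 cells first.

The threshold rests on limited evidence and could differ with our microbiota. Any new dose therefore gets a pilot beside the old one, with blood Foxp3 staining on days 14 and 28 and colon histology on day 28.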